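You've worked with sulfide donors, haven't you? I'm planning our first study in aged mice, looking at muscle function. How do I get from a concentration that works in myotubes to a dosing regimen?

I have no bench experience of my own, but I'd start from published mouse doses for your donor, because myotube concentrations don't convert reliably. Typical daily IP doses are 25 to 50 mg/kg for GYY4137 or 1 to 3 mg/kg for NaHS. I'd favor GYY4137 for its slow release, since NaHS gives only a brief spike.

Pilot vehicle and three doses at twofold steps for two weeks, with four or five aged mice each, as they may tolerate less than young ones. Make solutions fresh and track weight. Collect muscle about 2 and 24 hours after dosing, splitting each group, and measure persulfidation or whichever marker responded in your myotubes.

Take the lowest tolerated dose that shifts that marker into an 8 to 12 week study, randomizing by baseline grip strength.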